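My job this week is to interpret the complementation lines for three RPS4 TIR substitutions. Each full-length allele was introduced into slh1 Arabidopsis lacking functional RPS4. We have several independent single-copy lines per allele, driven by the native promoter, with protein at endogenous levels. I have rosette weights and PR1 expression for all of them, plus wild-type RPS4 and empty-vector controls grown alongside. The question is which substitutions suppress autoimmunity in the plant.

Could a damaged allele look functional here? That worries me when a receptor pair is overexpressed in tobacco, where death can persist despite a TIR defect and I would also test the isolated domain. These lines, however, make normal amounts of receptor in the very plant whose phenotype I want to explain. I can read the complementation directly, with no fragment constructs. Alleles that restore stunting and PR1 expression as well as wild type does are functional for this response. Those that consistently restore less across independent lines are suppressors.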